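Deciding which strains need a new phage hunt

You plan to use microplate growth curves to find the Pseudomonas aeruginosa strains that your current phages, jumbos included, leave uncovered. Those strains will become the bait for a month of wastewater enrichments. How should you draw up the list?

Rule out false gaps first. Some jumbo phages lyse this species only after uninfected cultures stop growing, beyond the conventional virulence index's window.

Integrate through 24 hours and treat an infected-to-control area ratio under 0.8 as a working sign of sensitivity. Note the first cumulative crossing separately for speed. Spot dilutions for single plaques too, lowering top agar from 0.5% to 0.3% for jumbos. Suppression alone doesn't show that the phage multiplied, so put strains with liquid-only hits on a reserve list. Start enrichments with those negative in both tests.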